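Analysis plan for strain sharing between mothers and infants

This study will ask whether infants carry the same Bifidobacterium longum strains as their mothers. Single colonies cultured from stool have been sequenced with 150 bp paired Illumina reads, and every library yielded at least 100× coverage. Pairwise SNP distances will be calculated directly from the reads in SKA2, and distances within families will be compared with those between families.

We will retain SKA2's default filters, running `ska build` at k=31 followed by `ska distance`. The minimum k-mer count of 5 becomes a concern below approximately 30×, where it strips out true variants and could suggest strain sharing that never occurred. At 100×, k-mer coverage is about 80 before quality filtering, so genuine sites will clear the threshold comfortably. Lowering it would bring no useful sensitivity and could admit more errors. Distances will therefore be interpreted without adjustment and reported together with the depths and settings.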